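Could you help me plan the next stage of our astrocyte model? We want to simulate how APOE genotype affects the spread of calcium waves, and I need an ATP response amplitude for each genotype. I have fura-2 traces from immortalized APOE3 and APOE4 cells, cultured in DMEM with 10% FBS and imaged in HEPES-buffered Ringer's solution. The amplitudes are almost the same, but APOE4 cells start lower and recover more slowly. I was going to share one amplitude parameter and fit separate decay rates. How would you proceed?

Measure the amplitudes with serum present before you tie them together. In complete serum, expect APOE4 peaks to be roughly two and a half times as high. Once serum is removed, APOE3 peaks climb to the same height in 2-5 minutes, while APOE4 peaks hardly move. Your shared parameter may therefore describe a state created by the Ringer's. Baseline and decay differences survive withdrawal, so they offer no reassurance, and overnight adaptation will not help.

1. Use one FBS lot at 10% in phenol-red-free DMEM, buffered to pH 7.4. Krebs-HEPES with 10% FBS also works.
2. Load fura-2, rinse two or three times with this solution, and let the dye de-esterify in it for 20-30 minutes.
3. Acquire a baseline at 37°C and deliver 100 µM ATP. Both the running bath and the stimulus must contain serum. This is the essential change.
4. Make lipid withdrawal a second condition by switching matched coverslips to plain saline or medium with lipoprotein-deficient serum five minutes beforehand. Return some to complete serum for five minutes before stimulating them.
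5. Correct each wavelength for background and form R = F340/F380. Extract resting R, amplitude (peak R minus resting R), and the share of that amplitude remaining 20 seconds later.
6. Collect three or more passages and test the genotype-by-medium interaction. Withdrawal should reversibly enlarge only the APOE3 response. Repeat with different serum, and check dye saturation if amplitudes still coincide.
7. Fit amplitude and decay for each genotype in each bath, and run the simulation with both parameter sets.

The support for this effect is limited to one immortalized pair, so let your reversal control decide whether it applies to yours. Lipoproteins are implicated only through depletion, and serum does not reproduce the fluid around astrocytes in the brain. Present any predicted wave behavior as conditional on the recording medium.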